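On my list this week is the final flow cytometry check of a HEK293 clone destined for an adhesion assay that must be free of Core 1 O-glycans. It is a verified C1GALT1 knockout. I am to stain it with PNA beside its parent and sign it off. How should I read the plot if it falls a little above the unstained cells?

I should first be clear about which gene is missing. A small PNA signal would deserve attention in a HEK293 COSMC knockout. Those cells still have the synthase gene, and the homolog COSMC2 keeps some staining going, probably by helping a little enzyme to fold.

This clone lacks C1GALT1, the synthase itself. Neither chaperone can produce Core 1 without it, so faint staining here is ordinary background. The standard check will do.

First, I'll harvest healthy parental and knockout cultures as single-cell suspensions and put equal numbers in each tube, so that the staining is comparable.

Second, I'll treat both with 100 mU/ml neuraminidase at 37 °C for one hour. PNA needs the sialic acid removed before it can recognize Core 1.

Third, I'll wash the cells, add biotinylated PNA at 0.2 μg/ml, wash again, and detect with fluorescent streptavidin. One aliquot of each line will get streptavidin without lectin.

Fourth, I'll acquire every tube at the same settings and gate on live single cells. The parent has to be bright. If it isn't, I'll sort out the digestion or staining and repeat the run.

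Fifth, I'll look at the whole knockout distribution. A separate handful of cells as bright as the parent would suggest that unedited cells are mixed in, and I would reclone. One low peak is acceptable even if it lies slightly above the no-lectin tube, because lectins stick to cells a little on their own.

Finally, I'll file the plots with the knockout's verification record and note any slight shift as background. Editing COSMC2 would add nothing, as there is no enzyme for it to support. Given a bright parent and a single dim knockout peak, I'll sign the clone off for the adhesion assay.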